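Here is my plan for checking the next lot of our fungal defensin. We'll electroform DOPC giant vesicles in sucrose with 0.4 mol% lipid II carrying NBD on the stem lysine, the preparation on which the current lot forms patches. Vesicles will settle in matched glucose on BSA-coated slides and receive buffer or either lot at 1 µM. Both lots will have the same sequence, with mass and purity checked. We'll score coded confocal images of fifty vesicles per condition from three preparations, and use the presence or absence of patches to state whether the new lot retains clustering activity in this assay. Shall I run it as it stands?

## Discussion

The first thing I'd question is the label, since NBD on the stem lysine could alter binding or clustering. But your current lot forms patches on exactly this preparation, so the label and the DOPC background evidently permit the readout. The same goes for the sugar medium: it is hardly physiological, but it already supports the behaviour you're scoring.

Could patches appear without active peptide? Lipid II might be unevenly distributed, or contact with the BSA surface might create bright regions. Your buffer condition shares the vesicles and slides, so it would reveal either, and matched glucose limits osmotic deformation. Running the current lot alongside also means that a bad vesicle preparation or a deteriorated reference would be visible, rather than being blamed on the new material.

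The lots themselves could differ in ways that mass and purity miss. Counterion and water content can shift the true concentration, but usually modestly, which matters more for a potency comparison than for presence or absence. Residual salts will be heavily diluted at 1 µM peptide. Incorrect disulfide pairing would leave the mass unchanged, but if it abolished clustering, that would be a real failure of the kind you want to catch.

Finally, coded images and fifty vesicles per condition across three preparations are adequate for a qualitative call, and you're limiting the claim to clustering in this assay. I see nothing likely to mislead you on that point. Yes, run it as it stands.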